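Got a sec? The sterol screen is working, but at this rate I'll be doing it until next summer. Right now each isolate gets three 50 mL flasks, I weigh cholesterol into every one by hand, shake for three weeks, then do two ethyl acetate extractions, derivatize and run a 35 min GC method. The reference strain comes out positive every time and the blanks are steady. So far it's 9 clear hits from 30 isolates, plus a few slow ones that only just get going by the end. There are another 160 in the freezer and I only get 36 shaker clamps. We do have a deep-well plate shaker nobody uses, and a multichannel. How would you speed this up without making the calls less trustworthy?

I'd move to the deep-well shaker and keep both the three weeks and the GC readout, since a shorter incubation would lose your slow isolates.

1. Dispense cholesterol from a stock, about 10 mg/mL in warm ethanol, to your current final concentration. Evaporate the solvent completely before adding medium.
2. Grow triplicate 0.5 to 1 mL cultures in 96-square-well plates with breathable seals and humidity. Put the reference and uninoculated blanks on every plate. All 160 fit on about six plates.
3. Add an internal standard such as 5-alpha-cholestane and extract whole wells, because insoluble cholesterol can't be subsampled reliably. One extraction should do if recovery holds.
4. Shorten the GC method, which is now your bottleneck. Cholesterol runs well underivatized on a 5% phenyl column, and a hot start should get you to 10 to 15 minutes.
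5. Inject two replicates, saving the third for disagreements, and retest borderline isolates in flasks.
6. Give negatives, including your earlier ones, another plate round with 0.5 to 1.5% methyl-beta-cyclodextrin and, separately, 0.05 to 0.5% tyloxapol, at levels they tolerate and with matching blanks. Some actinobacteria only degrade cholesterol with a carrier, and which one works varies by strain, so your positive reference doesn't rule out misses.

Include your 30 scored isolates, especially the slow ones, to check that the calls match without carrier and to set the cutoff against blank variation. Running them alongside the unknowns saves three weeks, provided you accept no negatives until they agree. Beforehand, extract a few spiked wells, with and without each carrier, to check recovery and plastic-derived peaks. If either is a problem, use racked glass tubes.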